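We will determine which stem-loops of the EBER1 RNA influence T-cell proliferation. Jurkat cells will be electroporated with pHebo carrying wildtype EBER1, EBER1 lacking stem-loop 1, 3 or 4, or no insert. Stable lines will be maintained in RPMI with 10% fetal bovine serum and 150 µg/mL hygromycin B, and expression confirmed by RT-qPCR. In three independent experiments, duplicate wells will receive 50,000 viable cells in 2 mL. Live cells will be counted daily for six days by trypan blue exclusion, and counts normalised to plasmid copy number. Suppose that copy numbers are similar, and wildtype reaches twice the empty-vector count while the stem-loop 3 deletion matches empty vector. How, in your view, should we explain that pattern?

I start with the size of the effect. A twofold difference after six days is one extra doubling, or roughly a 15–20% higher net growth rate if these cells double about daily. That is a plausible effect for a regulatory RNA. Similar plasmid copy numbers mean that normalisation hasn't manufactured it, and they make unequal hygromycin resistance a less likely explanation.

Could the deletion simply remove the RNA? EBER1 has internal polymerase III promoter elements and depends on its fold for stability, so a deletion can lower its abundance. To mimic empty vector, though, the mutant would have to fall below an effective level. The RT-qPCR addresses this, provided I compare amounts using primers in sequence shared by all the constructs. With comparable expression, I would set this concern aside, although altered folding could still be how the deletion acts.

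I also ask whether more live cells means faster division. An extra loss of roughly 11% of cells per day would produce the same gap. That should leave an appreciable excess of blue cells in the slower cultures, so I would record dead cells in the same counts. Either way, the comparison between constructs would hold for net growth.

I would therefore explain the pattern as EBER1 promoting Jurkat cell expansion, with stem-loop 3 required for that effect. Deleting it removes the advantage and returns growth to baseline. The likeliest mechanism is loss of a protein-binding surface or of the structure that presents it. Ribosomal protein L22, which binds this stem-loop, is a reasonable candidate, but the counts don't identify the partner or show that stem-loop 3 is sufficient. If the stem-loop 1 and 4 deletions retain the advantage, that would further support a specific role for stem-loop 3.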